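Genome annotators might reasonably expect extra DNA around their training genes to be harmless, since the genes themselves are unchanged. In fact, generous margins can reduce one prediction program's exon accuracy while a rival's holds steady. The cause remains unknown.

Enzymologists face an equally unexplained trap. The repair enzyme APE1 cleaves ordinary baseless sites in its routine buffer, but needs low magnesium to make headway on those carrying a peptide. In each field, the house standard makes one candidate look unduly poor.

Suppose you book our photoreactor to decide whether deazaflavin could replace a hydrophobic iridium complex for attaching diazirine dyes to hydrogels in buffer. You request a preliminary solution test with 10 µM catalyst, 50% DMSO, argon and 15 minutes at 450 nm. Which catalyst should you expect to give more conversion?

Your request applies one standard to unlike competitors, giving an advantage to whichever is more at home in it. Read solvent for margins or magnesium, and deazaflavin for the disadvantaged candidate. Iridium will probably win, and you could reject a workable replacement.

In this case the cause is established: deazaflavin photo-oxidises DMSO to dimethyl sulfone and wears out faster for it. Please submit deazaflavin in phosphate-buffered saline, with DMSO limited to the 2% brought in by stocks. Submit iridium in 50% DMSO, and request 1, 2 and 5 minute exposures too, since both reactions may be over by 15.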